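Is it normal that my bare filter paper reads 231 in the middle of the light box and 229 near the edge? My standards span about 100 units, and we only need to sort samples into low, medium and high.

Yes, that's normal. Light boxes are usually a little dimmer towards the edges, and the paper itself can vary by that much. Two units is only about 2% of your standards' span, so it won't matter for sorting into low, medium and high, and there's no need to correct for it.

Keep the cards in roughly the same position, lock the exposure and white balance, and photograph the standards alongside the samples. If a sample lands within a few units of a cutoff, read it again next to the relevant standard or call it borderline.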